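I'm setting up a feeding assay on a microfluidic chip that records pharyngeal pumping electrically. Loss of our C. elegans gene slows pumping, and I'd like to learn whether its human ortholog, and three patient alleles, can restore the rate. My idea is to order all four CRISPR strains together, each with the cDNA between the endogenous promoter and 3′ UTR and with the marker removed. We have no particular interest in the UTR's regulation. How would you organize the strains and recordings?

Order the reference and a null first, and change the layout. With human PTEN at daf-18, a design like yours can act as a deletion although the insert is correct and fully transcribed. The same cDNA in the arrangement below rescues at least partly. This is known for one gene, from salt chemotaxis and tap responses, so you need to check it for your gene and for pumping.

1. Keep the endogenous promoter, and follow it with GFP::T2A, the human coding sequence in frame with its stop codon, and the unc-54 3′ UTR. Downstream, place a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP. Copy every element, as it is unclear which makes the difference. The native UTR should stay only if its regulation is essential to your gene.

2. Direct the cut immediately after the start codon, with homology arms of roughly 500 bp on either side of the worm reading frame. Tell the supplier to leave the cassette in place.

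3. Have the null made with that guide and those arms, leaving out the human gene.

4. Confirm the reference's sequence and transcript. Then record age-matched reference, null and wild-type animals on the same day under the same chip conditions, and repeat with independent cultures. Look for a clear shift from the null's pumping rate toward normal, even an incomplete one.

5. If there is no shift, overexpress the cDNA from an extrachromosomal array in the relevant tissue of that null. Array rescue makes redesigning the knock-in's expression worthwhile, though one copy may still not suffice. Without array rescue, check that protein is made, then consider editing conserved residues in the worm gene.

Order the three patient alleles only after the reference clearly rescues. Put them in the identical layout, add a known inactive allele that should pump like the null, and judge each against the reference.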